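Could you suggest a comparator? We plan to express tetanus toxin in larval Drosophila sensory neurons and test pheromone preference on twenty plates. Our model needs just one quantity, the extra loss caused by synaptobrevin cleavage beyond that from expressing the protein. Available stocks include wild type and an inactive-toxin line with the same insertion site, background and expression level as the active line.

Most people would worry about unequal expression, but your lines are matched for that.

A sham with effects of its own can certainly mislead, as when a saline needle prick activates neurons being counted as pain-responsive in mice. Inactive toxin can itself weaken attraction, possibly through indirect toxicity, so it may understate normal behavior.

For that to bias an answer, however, the sham must be standing in for an untouched animal. Your quantity involves no such animal. Any cost of merely making the protein is exactly what you want subtracted.

Use the inactive line, as usual. Cross both lines to the same driver and test them together. Score each plate as time on stimulus minus time on control, divided by total time. Report the inactive mean minus the active mean, with its confidence interval, as the additional loss from cleavage.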